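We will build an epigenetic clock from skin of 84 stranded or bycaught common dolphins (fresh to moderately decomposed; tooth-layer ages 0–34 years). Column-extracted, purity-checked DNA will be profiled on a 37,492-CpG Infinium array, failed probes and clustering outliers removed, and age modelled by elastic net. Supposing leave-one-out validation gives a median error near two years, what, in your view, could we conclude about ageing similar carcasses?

I'll trace a methylated cytosine from carcass to estimate. After death, its DNA strand may be cut, but the methyl mark is stable. Some epidermis may slough and bacteria may add DNA, although that DNA should barely hybridise to the probes. The column loses the smallest fragments, and bisulfite treatment breaks more. Because the array reads a methylated-to-total ratio, these losses mostly reduce signal. To shift ages by years, decay would have to favour one methylation state across many clock sites, which seems unlikely with moderate decomposition. Such carcasses also already contribute to the validation error.

Next, the worst samples leave as outliers, so the error describes only those passing quality control. The surviving ratios are fitted to tooth ages, which can be underestimated in old animals, while the elastic net pulls extremes towards the middle. That should mainly affect the oldest dolphins.

I would conclude that similar fresh to moderately decomposed common dolphins passing the same checks can be usefully aged from skin, with about half of estimates falling within two years of tooth age. I would expect some underestimation in the oldest animals and would not extend the claim to advanced decomposition.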